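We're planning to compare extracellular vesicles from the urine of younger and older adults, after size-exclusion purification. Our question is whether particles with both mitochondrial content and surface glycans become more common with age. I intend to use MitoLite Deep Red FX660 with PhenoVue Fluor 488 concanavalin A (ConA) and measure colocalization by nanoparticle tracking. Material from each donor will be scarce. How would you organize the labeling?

Hold the ConA back until the vesicles have incubated with MitoLite. When the two arrive together, vesicles from bovine follicular fluid and JAr cultures yield hardly any MitoLite signal in tracking analysis, and sometimes none. A similar loss in your samples could bury an age difference. Urine lies outside the sources where this is established, so take the staggered order as your default and confirm it on a pool before spending individual samples.

First, adjust the pool to about 1 × 10¹⁰ particles/mL in PBS and titrate one dye at a time. Center the MitoLite range on a 1:40 to 1:50 dilution of stock in PBS, and the ConA range on a 480 nM working solution. Those values work for the other two sources on a ZetaView.

Next, combine 10 µL of vesicles with 1 µL of MitoLite solution at room temperature, away from light. Allow an hour, which is a practical choice still awaiting validation. Without washing, pipette in 1 µL of ConA and leave it for the remainder of two hours. Top up to 1 mL with PBS, then acquire scatter and both fluorescence channels.

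Alongside, run replicates with each dye by itself, replacing the missing one with PBS so that dose, volume and exposure time agree. Also carry both dyes through the procedure in vesicle-free buffer.

Finally, express each fluorescent concentration as a fraction of the scatter concentration. In the established sources, staggered staining holds on to about two thirds or more of the one-dye value in each channel. Should your pool lose more than replicate noise can explain, read its double positives as an undercount. Lowering the ConA dose or giving MitoLite longer would be the first things to try.

Settle those conditions on the pool, then label both age groups identically, with ConA always added second.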